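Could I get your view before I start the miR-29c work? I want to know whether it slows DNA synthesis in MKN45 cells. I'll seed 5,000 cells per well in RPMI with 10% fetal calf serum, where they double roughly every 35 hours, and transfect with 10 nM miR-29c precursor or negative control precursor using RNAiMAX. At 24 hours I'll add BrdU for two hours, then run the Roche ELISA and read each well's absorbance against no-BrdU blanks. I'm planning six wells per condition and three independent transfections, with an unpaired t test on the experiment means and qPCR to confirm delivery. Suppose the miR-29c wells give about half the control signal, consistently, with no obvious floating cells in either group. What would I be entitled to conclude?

The main thing I would weigh is that this ELISA reports BrdU per well, so fewer cells could look like less synthesis per cell. It helps to follow a cell through your 24 hours. It takes up the complexes over the first few hours, loads the miRNA into Argonaute, and only then starts losing target transcripts and their proteins. For roughly the first 8 to 12 hours it probably cycles much like a control cell, and if it is already past S phase it will probably still divide.

With a 35-hour doubling time, controls expand about 1.6-fold in 24 hours. Even if miR-29c stopped all division at the moment of transfection, those wells would hold about 62% as many cells as controls, which is still above your 50% signal. With a realistic delay and partial slowing, I would roughly estimate 80 to 95%. That leaves incorporation per cell at about 55 to 65% of control, so cell number could contribute but would not explain the result.

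To get down to half the cells, you would need substantial death or detachment as well. Dying cells can be lost when you remove the labelling medium, but losing a third or more of the population within a day should leave visible rounding, debris or floaters. You see no obvious floaters, and both groups experience the same lipid, RNA dose and handling, so this is an unlikely explanation.

You would be entitled to conclude that, with delivery confirmed, miR-29c overexpression reduces DNA synthesis in MKN45 cells at 24 hours relative to the control precursor. Report it as about 50% lower BrdU incorporation per well, since the per-cell reduction may be somewhat smaller. The assay does not distinguish fewer cells in S phase from slower replication within S phase, but it answers your question as planned.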